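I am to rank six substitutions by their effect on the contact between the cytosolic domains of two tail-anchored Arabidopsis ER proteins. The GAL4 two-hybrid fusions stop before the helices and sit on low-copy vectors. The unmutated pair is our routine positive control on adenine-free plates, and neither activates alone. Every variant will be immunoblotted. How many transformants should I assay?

An unstable mutant could pass for a poor binder, but the blots will reveal that.

More to the point, I am using pieces of proteins, and pieces can fail when the discarded part supplies a contact or holds them in position. With tail-anchored proteins, deleting the helix can erase a two-hybrid signal altogether. I would then be replicating blanks, with nothing to rank.

That requires a pair that depends on its anchors for a signal. These very truncations are our positive control under strict selection, so the cytosolic domains suffice, and theirs is the contact I was asked about.

I will keep the constructs. For each variant I will take four independent transformants, spot matched tenfold dilutions on histidine-free and adenine-free plates, and put the unmutated pair and empty vectors on every plate. I will repeat the set on another day and rank the variants that are expressed normally.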